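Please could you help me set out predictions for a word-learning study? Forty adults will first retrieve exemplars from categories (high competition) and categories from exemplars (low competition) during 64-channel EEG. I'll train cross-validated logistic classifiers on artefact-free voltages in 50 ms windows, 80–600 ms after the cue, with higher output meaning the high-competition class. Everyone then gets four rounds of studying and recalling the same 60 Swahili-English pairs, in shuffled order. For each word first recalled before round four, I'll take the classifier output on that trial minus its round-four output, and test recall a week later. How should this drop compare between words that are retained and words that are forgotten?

A category cue activates many possible exemplars, whereas an exemplar usually points to one dominant category. Your classifier learns the voltage patterns that separate those conditions. To the extent that those patterns carry over to vocabulary recall, its output indexes how much competition accompanies retrieval. Early in learning, a Swahili cue should activate several candidate translations. With successful practice, the correct one should increasingly dominate, lowering the output and making later recall more likely.

One thing to weigh is that round four always comes later, so fatigue, electrode drift or general familiarity could lower the output by themselves. However, retained and forgotten words come from the same people and are shuffled through the same rounds. A general shift would affect both sets, and subtracting within each word also removes stable differences between cues. The remaining imbalance is that retained words may be first recalled earlier, giving them a longer interval in which to change. Including first-recall round in the analysis handles that without altering the prediction.

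The drop should be larger for words retained a week later than for words forgotten. With your subtraction, retained words should have a positive mean value, reflecting competition that has resolved by round four. Forgotten words should have a smaller value, possibly near zero, because their competitors remain relatively active despite an initial success. The hypothesis concerns the difference between these drops, so it does not require forgotten words to show no decline.

Expect a modest average difference with considerable overlap between individual words, since single-trial EEG is noisy and each score combines two trials. Choose the classifier windows from the category task, or correct for testing across windows. Then model one-week recall from the drop and first-recall round, with random effects for participant and word. Your directional prediction is a positive coefficient for the drop.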